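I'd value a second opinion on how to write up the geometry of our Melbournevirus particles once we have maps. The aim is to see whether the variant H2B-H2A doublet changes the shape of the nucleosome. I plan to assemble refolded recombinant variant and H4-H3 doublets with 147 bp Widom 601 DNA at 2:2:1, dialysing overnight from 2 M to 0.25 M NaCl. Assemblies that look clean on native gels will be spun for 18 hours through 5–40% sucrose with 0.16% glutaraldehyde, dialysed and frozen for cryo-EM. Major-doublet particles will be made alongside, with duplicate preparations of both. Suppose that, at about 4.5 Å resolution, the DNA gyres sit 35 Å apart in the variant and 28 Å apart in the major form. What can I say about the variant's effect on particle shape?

Let's start with the size of the effect. We have a 7 Å difference, or 25%, and at 4.5 Å resolution we can locate the axis of a well-ordered duplex considerably more precisely than that. A pixel-size error of a percent or two would contribute only about half an ångström.

Next we can ask whether Widom 601 imposes the shape. It favours a particular register and strong wrapping, but the path of the gyres is set mainly by the histone surface. Both particles carry the same sequence, so it could create the difference only through a different response to the two histone cores, which is itself an effect of the variant. It may influence the exact spacing, but it does not undermine the comparison.

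Fixation need not cancel so neatly, because the doublets offer different lysines and a looser particle could be trapped differently. To explain the result, though, glutaraldehyde would have to hold one core open by 7 Å, or compress the other by as much. The major form's 28 Å is close to ordinary nucleosomal spacing, which argues against compression, and crosslinking generally captures conformations that a particle already visits. A shift in their populations is plausible, but creation of the whole difference is unlikely.

We should also make sure we compare equivalent things, since a missing doublet or a peeling DNA end could resemble widening. At this resolution the helices will show whether both variant doublets are present, and we can align on H4-H3 and measure at matching superhelical positions with ordered DNA.

With those measurements, we can say that the variant produces a more open particle, with gyres about 7 Å farther apart than in the major form, in crosslinked reconstitutions on 601 DNA. We should report the measurement positions, ordered DNA length and fraction of particles in each map, leaving the spacing inside virions as a separate question.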